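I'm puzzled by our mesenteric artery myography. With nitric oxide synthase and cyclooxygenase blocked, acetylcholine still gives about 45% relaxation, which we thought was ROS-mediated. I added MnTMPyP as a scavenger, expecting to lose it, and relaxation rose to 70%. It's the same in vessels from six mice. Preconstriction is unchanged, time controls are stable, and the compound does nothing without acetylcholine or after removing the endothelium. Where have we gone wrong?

Probably nowhere. MnTMPyP is a superoxide dismutase mimetic, so it converts superoxide to hydrogen peroxide, an established endothelium-derived relaxing factor in mouse mesenteric arteries. Its catalase activity is weak, so you may have made more of your mediator.

I'd run these in paired rings, keeping both blockers present and matching preconstriction:

1. Test peroxide first. Compare acetylcholine curves with vehicle, MnTMPyP, catalase (about 1,000 U/mL for 30 minutes) and both. Losing the enhancement and much of the original 45% would support your ROS hypothesis. If nothing changes, try PEG-catalase (250 to 500 U/mL for at least an hour) for better intracellular access.

2. If the enhancement survives, check whether removing superoxide is rescuing residual nitric oxide. ODQ (10 µM) should then abolish the increase.

3. If it survives that too, superoxide may have been restraining conventional endothelial hyperpolarisation. Try TRAM-34 (1 µM) plus apamin (100 nM), interpreting this alongside catalase because the pathways overlap.

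Use thymol-free catalase, since the preservative can affect tone. It's also worth running a peroxide curve (1 to 300 µM) in denuded rings with and without MnTMPyP. An unchanged curve would argue against the muscle simply becoming more sensitive.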